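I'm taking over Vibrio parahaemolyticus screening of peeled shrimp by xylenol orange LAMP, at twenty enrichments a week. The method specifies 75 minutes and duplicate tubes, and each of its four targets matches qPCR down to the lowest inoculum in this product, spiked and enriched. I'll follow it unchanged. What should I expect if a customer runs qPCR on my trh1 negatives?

The colour needs a pH drop on top of amplification, and such extra demands can conceal positives. Judging drugs against the parasite Theileria by host cell growth, for instance, misses some that reduce only the parasite.

For that to matter here, a primer set would have to make product in shrimp extract without enough acid to turn yellow. That can happen to one target even when purified DNA looks fine. But our comparison covers every target, trh1 included, at low inocula in the very food I'll test.

I expect the customer's results to agree, apart from occasional scatter at the detection limit. I'll run the usual controls and report colour negatives without extra confirmation.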